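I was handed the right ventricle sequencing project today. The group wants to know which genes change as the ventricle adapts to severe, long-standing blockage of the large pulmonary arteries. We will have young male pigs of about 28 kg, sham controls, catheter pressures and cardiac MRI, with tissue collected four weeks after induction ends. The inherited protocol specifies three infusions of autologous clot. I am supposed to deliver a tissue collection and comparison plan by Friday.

The four-week gap between the last clot and the harvest is what catches my eye. Much of that clot will have dissolved, so I could end up sequencing barely loaded ventricles. Beads would lodge too distally, and chopped silk is unlikely to give enough pressure. I need long silk, which by itself makes persistent plugs in the main and lobar arteries. I will request this amendment first.

1. I will prepare thirty 15 cm lengths of sterile size 0 silk for each session, expecting to need 15–30. No carrier clot, beads or inducing drug is required.
2. I will keep the anesthetized pigs normocapnic on room air so that vascular tone doesn't mislead me.
3. I will seat a long 6 Fr sheath in one pulmonary artery and swap its valve for a Y-connector, letting a thin catheter read pressure throughout.
4. I will flush in each strand separately and hard, using a 10 mL syringe of saline.
5. I will work left, right, left, a week apart, staying beyond the cranial lobe branch on the right.
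6. I will finish those sessions when mean pulmonary pressure exceeds 40, 45 and 50 mmHg respectively. I will quit earlier if output drops, the systemic mean goes under 60 mmHg or the artery is fully occluded.

Before harvest, I expect a mean near 50 mmHg and a right ventricular ejection fraction around 35%. Wedge readings may mislead, so I will subtract left ventricular end-diastolic pressure from mean pulmonary pressure and divide by cardiac output, anticipating about 10 Wood units. I will confirm plugs by angiography and necropsy, freeze matching free-wall samples, and balance embolized and sham tissue across sequencing batches.

The supporting evidence is slim, so I want a pilot and an allowance for deaths from acute ventricular failure. Our gene list will describe compensated adaptation, and inflammatory signals could partly reflect the silk.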